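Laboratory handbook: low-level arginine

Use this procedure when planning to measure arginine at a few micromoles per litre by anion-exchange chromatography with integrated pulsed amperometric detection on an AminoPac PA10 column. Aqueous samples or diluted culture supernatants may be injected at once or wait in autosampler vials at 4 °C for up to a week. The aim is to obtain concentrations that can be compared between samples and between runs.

Taking the peak at face value can overstate a 5 µmol/L sample by about half after a refrigerated week. Unwashed glass adds a peak that overlaps the barely retained arginine. In 1.5 mL vials, it amounts to roughly 0.6 µmol/L when fresh and about 2.4 µmol/L a week later.

1. Use polypropylene for samples, standards and blanks, without glass inserts. This step matters most, because water in polypropylene gives only a slight negative signal that remains stable for the week.
2. Test any glass before use. The effect is known in one supplier's vials and micro-inserts, while other suppliers, lots and deactivated glass have yet to be characterised. Inject pure water from glass and polypropylene, both fresh and after your longest holding time, because a fresh blank alone understates a growing peak.
3. Run a low arginine standard alongside. It shows where arginine elutes and lets you compare any glass-only peak with your lowest sample. Glass with no peak at that position can stay in use.
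4. If the peak is large enough to matter and you need glass, soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. This removes the peak from fresh water blanks.
5. Repeat the fresh and stored blanks on washed glass, because washing has not been shown to keep the peak away during storage.
6. Consider the medium separately. Corn steep liquor medium has its own overlapping peak, mainly early in fermentation, which inflates readings even in polypropylene. For that medium, use reversed-phase UHPLC with charged aerosol detection, which recovers arginine to within about 10%. Dilute less, since its quantification limit is about 10 µmol/L rather than 0.3, and note that it does not separate glucose from xylose.

Accept glass only when both blanks show no peak that matters for your lowest sample. Otherwise, use polypropylene.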